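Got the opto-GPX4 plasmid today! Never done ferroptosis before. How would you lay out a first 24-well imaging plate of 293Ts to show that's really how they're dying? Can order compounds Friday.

I'd build the plate around showing that death needs both construct and light, and that ferroptosis inhibitors block it. Use opto-GPX4 in rows A to C and a fluorophore-only plasmid in row D, with these columns:

- Column 1 gets matched DMSO.
- Column 2 gets 3 to 5 µM ferrostatin-1, your key rescue.
- Column 3 gets 100 µM 2,2'-bipyridyl to test iron dependence.
- Column 4 gets 20 µM zVAD-fmk, an apoptosis inhibitor that shouldn't rescue.
- Column 5 gets 2 µM RSL3 as a positive control, ideally titrated beforehand.
- Column 6 gets RSL3 plus ferrostatin-1.

The usual chelator, deferoxamine, enters cells poorly and can protect neighbors while the light-triggered cells still die. This may vary between systems, so compare both at 100 µM on a later plate.

Make a duplicate plate and wrap it in foil as your dark control, which also reveals bipyridyl toxicity. On Friday, order those five compounds, DRAQ7, C11-BODIPY and poly-D-lysine.

Coat the wells, since 293Ts detach easily, and seed about 60,000 cells each. Transfect the next day with 250 to 500 ng DNA, shield from room light, and illuminate 24 hours later. Add inhibitors an hour before and leave them in, and add RSL3 at time zero.

Identify expressing cells before illumination, since their tag is degraded too. Starting from the plasmid provider's light settings, image every 15 minutes for 8 to 12 hours and score the fraction of expressing cells turning DRAQ7-positive. If well D1 dies, lower the light. Once rescue works, confirm GPX4 loss by blot and lipid oxidation with C11-BODIPY.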